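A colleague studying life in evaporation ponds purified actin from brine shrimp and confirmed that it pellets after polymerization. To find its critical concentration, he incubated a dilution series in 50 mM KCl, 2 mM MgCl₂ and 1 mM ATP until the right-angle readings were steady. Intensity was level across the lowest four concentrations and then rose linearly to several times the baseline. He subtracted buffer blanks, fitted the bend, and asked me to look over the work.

The buffer contains only 50 mM KCl, and this is conventional animal actin despite its salty habitat. Pelleting without detectable scattering is a concern for haloarchaeal actins in molar salt, where PEG 8000 may be needed to bring out a signal. His filaments already scatter clearly, so a crowder would add nothing and might move the threshold. His analysis stands. He should keep the fit I = b + m·max(0, C − Cc), where C is total actin, and report the breakpoint Cc with his buffer and temperature.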